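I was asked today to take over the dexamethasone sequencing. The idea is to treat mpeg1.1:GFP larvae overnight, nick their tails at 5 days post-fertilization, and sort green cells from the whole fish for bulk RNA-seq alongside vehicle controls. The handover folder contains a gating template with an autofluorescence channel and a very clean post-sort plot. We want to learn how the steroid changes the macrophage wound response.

That plot only tells me the cells are green. Neutrophils, metaphocytes, NK-like cells and dendritic-like cells make their own *mpeg1.1* by this age, so the template keeps them too. If dexamethasone shifts their proportions, I could mistake that for macrophage regulation.

I'll add red *mfap4* and collect double-positives. Since that fix is unproven here, I'll first check by qPCR that markers of those four populations (*lyz*, *epcam*, *eomesa* and especially *flt3*) drop relative to GFP-only and total green cells. Without independent evidence, I'll label the libraries "mpeg1.1-positive cells."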